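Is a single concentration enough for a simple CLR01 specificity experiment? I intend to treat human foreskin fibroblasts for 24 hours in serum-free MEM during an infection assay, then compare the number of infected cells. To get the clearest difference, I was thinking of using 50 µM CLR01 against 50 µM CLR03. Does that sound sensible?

Make that comparison at a lower dose. Your cells tolerate 50 µM CLR01, but CLR03 reduces their metabolic viability within a day beyond roughly 17 µM. If that lowers your control counts, you will understate the inhibition.

Run both compounds at 5 and 15 µM, plus vehicle. Include parallel MTT wells, since infection can appear normal despite reduced viability, and verify that CLR03 matches vehicle for viability, cell number and infection. Draw your specificity conclusion from those pairs, and present 50 µM CLR01 as a comparison with vehicle only.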